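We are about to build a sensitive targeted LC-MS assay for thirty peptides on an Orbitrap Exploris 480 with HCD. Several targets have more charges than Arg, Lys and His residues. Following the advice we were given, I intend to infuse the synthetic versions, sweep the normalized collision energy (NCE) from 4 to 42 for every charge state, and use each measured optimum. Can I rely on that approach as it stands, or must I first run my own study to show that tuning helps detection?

You can rely on it. Tuning each peptide's energy improves detection in targeted LC-MS, and you are using the instrument and fragmentation mode for which this behavior is established. The sweep is itself a measurement on your own peptides, so you need no separate study of the principle. Here is how to carry it out.

1. Add up Arg, Lys and His for each peptide, and put precursors whose charge exceeds that total at the front of the queue. They have lower optima as a group, and they are often a peptide's most intense form in LC-MS.
2. Infuse each synthetic peptide and isolate, in turn, every charge state it forms from 1+ to 4+.
3. Acquire NCE 4 to 42 at intervals of 2, with five scans at each value in random order. Keep the low end. A peak can fall in the mid-teens, where a sweep beginning at 20 would never find it.
4. Consider only fragments at least three residues long, and find the energy at which the fifth most intense has the highest mean. Accept a low answer if you get one, since several specific fragments can already be abundant at half the default energy.
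5. Divide that mean by the corresponding mean at NCE 30. A ratio of 1.5 or more, together with p below 0.05 in a one-sided Welch's test, marks a clear gain.

On infusion, expect a clear gain for around three in four of the precursors you put first. About one in three of the rest will gain too, which makes it worth finishing the list.

The shift may come from a proton that has no basic side chain to hold it, or from higher charge itself, but your settings do not depend on which is right. What you should avoid is replacing the measurements with a blanket value of 15 or a ten-unit reduction. Sweep all thirty peptides, and put each precursor's own optimum into the assay.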